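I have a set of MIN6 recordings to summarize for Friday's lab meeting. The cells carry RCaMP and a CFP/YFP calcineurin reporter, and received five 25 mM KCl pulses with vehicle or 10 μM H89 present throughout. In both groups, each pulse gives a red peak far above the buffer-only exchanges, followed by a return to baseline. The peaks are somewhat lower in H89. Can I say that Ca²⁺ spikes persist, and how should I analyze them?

Yes, and your existing recordings are enough. Trouble arises when a drug leaves RCaMP flat or ambiguous, because small spikes may then lie below its detection limit. That calls for a high-affinity indicator such as YC-Nano50 in sister cells. Your RCaMP resolves every pulse in both conditions, so a second indicator is unnecessary.

Subtract background and divide each cell's red intensity by its mean before stimulation to obtain F/F₀. Apply the same rule to both groups, counting a spike when the signal rises with KCl, exceeds the buffer-only response and falls on washout. Calculate the fraction of pulses answered by each cell, then summarize by dish and independent experiment. Show example traces with the pulses marked and the calcineurin ratio underneath.

You can state that KCl-evoked spikes persist in 10 μM H89, measured in the same cells as the reporter. Describe the lower peaks as smaller RCaMP responses, since uncalibrated fluorescence is not proportional to Ca²⁺ concentration. Attribute that difference to H89 treatment, because the drug has targets besides PKA.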